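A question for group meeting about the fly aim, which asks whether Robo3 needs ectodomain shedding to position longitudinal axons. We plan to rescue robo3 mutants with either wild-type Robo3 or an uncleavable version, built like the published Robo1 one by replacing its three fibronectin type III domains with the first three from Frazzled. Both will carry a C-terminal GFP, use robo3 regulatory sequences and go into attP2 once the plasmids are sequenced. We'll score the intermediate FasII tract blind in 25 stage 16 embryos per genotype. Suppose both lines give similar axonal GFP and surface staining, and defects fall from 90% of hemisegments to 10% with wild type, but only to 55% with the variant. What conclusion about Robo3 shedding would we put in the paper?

The tempting reading is that shedding is needed for full Robo3 function, so let's see what else could leave us at 55% defects. Expression is an unlikely culprit, since the constructs share regulatory sequences and a landing site and give similar axonal GFP. Similar surface staining argues against a trafficking failure, and the tag is also on the wild type, which rescues well. Hemisegments within an embryo aren't independent, but a 45 point gap across 25 embryos per genotype, scored blind, is unlikely to be noise. The variant really would be the poorer receptor.

What did we change to make it so? We replaced three whole domains, a large part of the ectodomain, with those of another receptor. That might block cleavage, but it might also alter how the Slit-binding domain is presented, how receptors associate or which partners they bind. A receptor with any of those faults could reach the surface normally and rescue partially. None of our controls separates these explanations from a loss of shedding.

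Does the Robo1 design close that gap? It makes the swap reasonable to try, but Robo3 is a different protein, and nothing in our plan shows that it is shed or that the swap stops it. C-terminal GFP labels both intact receptor and the cleaved stub, and steady surface staining doesn't measure cleavage. Nor can we read the improvement from 90% to 55% as function without shedding, because the variant might still be cut.

So we would draw no conclusion about a requirement for shedding, and I'm confident of that limit even though the hypothesis may be right. We would write, "Replacing the Robo3 fibronectin domains with those of Frazzled impairs intermediate tract positioning without detectably altering axonal or surface expression," and raise shedding as one possible explanation. Before claiming more, we should blot for cleavage fragments from both constructs, which we can start in cultured cells before injecting flies. If wild type is cut and the variant resists, we should then test whether a small, independent mutation that blocks cleavage impairs rescue too.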